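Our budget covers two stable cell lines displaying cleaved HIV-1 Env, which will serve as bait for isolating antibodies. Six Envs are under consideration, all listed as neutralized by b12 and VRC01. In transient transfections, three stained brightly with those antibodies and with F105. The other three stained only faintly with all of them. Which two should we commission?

First restain with 2G12 and PGT121 to measure expression outside the CD4 binding site. Fluorescence above mock is approximately abundance times epitope accessibility, so faintness can mean either scarce Env or a shielded site, even when the antibody neutralizes. Dividing one shielded signal by another, as in VRC01/F105, mostly yields noise.

Dividing by a bound expression marker instead cancels abundance. Do this separately for PGT151 and the non-neutralizing antibodies, subtracting mock throughout. Choose Envs with high PGT151 and low non-neutralizing values, judged against identically normalized cleaved and uncleaved controls. Confirm by blotting surface Env before ordering.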